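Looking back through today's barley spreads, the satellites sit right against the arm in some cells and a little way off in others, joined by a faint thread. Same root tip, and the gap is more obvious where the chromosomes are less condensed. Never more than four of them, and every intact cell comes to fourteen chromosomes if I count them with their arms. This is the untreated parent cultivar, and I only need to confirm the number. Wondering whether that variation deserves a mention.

No, that is normal, and your count of 2n = 14 stands. The faint thread is the secondary constriction at the nucleolus organizer, which looks longer in less condensed chromosomes and can stretch further during squashing. Barley has two satellited pairs, 5H and 6H, so a maximum of four is just what you'd expect, and you're right to count each with its arm.

For the record, "2n = 14, with up to four satellites visible" is enough, along with the number of cells scored. Photograph a well-condensed spread, and mention the gap in the legend only if a satellite sits far enough out to be mistaken for a fragment.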